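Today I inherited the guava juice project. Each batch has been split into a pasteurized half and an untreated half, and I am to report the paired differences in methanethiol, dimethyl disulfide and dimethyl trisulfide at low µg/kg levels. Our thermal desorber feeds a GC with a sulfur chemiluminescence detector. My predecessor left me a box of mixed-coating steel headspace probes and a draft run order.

My detector can only see what the sampler delivers. Those probes could miss methanethiol, carbon coating or not, and might inflate the polysulfides. Pairing samples won't restore a missing peak. I'll put a thin-film SPME device and a single glass-jacketed PDMS stir bar in each vial's still headspace, wait 150 minutes at 40 °C, and desorb them jointly. Findings elsewhere are inconsistent, so I need proof on this instrument. I'll dose juice with only methanethiol, around 10 µg/kg, and see whether it registers while both polysulfides hold steady.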